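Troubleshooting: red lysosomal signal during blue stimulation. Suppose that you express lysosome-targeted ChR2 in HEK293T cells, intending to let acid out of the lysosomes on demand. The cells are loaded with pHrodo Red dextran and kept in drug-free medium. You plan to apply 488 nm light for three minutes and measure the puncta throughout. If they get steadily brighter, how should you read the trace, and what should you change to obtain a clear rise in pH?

The trace comes from dextran that has been endocytosed and delivered to lysosomes, where its pHrodo label brightens as pH falls. Brighter puncta therefore indicate acidification, which is what lysosomal ChR2 produces in HEK293T cells. Although the channel conducts protons, opening it lowers lysosomal pH within about one to three minutes. The effect needs a working V-ATPase and is abolished by pretreatment with 1 µM bafilomycin A1. ChR2 also depolarises the lysosomal membrane, which might speed the pump enough to outweigh the leak, but that explanation is unproven.

The remedy is to change the opsin.

1. Replace ChR2 with the lysosome-targeted, mCherry-tagged chloride pump NpHR3.0. It raises lysosomal pH in these cells without inhibitors, by a mechanism that remains unsettled.
2. Coexpress lysosomal pHluorin as the reporter, since red pHrodo would overlap with mCherry.
3. Prepare control cells with pHluorin and the lysosome-targeted tag alone.
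4. Record a baseline in both groups, imaging at 488 nm.
5. Stimulate at 594 nm for three minutes while you continue imaging. Give both groups identical light, so that bleaching and other effects of illumination appear in the controls too.
6. Subtract background and divide each cell's signal by its own baseline. Expect NpHR3.0 cells to brighten progressively relative to controls over one to three minutes. With pHluorin, brighter means less acidic.

If you also want an acidifying condition, keep ChR2 for that purpose. Load pHrodo Red dextran at 10 µg/ml for six hours at 37°C, chase for one hour, and compare with equally illuminated tag-only cells. Avoid pHluorin in that condition because its excitation light opens the channel.

Record the brightening ChR2 trace as a fall in pH once it stands out from its control, and use NpHR3.0 for the rise you wanted.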